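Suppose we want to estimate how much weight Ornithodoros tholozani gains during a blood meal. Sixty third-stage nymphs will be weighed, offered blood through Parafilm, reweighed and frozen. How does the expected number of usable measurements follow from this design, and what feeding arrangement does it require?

Each measurement requires one fed tick. Assuming a common feeding probability p and no handling losses, N nymphs give Np measurements on average.

Starting from larvae would give Nqp, where q is the fraction reaching the required stage. Poor larval membrane feeding, familiar from bench work with this species, threatens q, and overnight immersion in blood offers a workable route around it.

Here the ticks start as nymphs and leave no offspring, so q drops out, leaving 60p. Use Parafilm, with five nymphs over 1.5 mL of blood at 37°C for an hour.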